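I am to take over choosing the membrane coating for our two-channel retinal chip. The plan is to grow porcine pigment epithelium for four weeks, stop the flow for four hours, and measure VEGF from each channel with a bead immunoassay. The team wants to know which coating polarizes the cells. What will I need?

I'll need the membranes too. On polyester Transwells in 10% serum, day-28 pig cells have basolateral bestrophin-1 even though VEGF looks level on laminin and inverted on poly-D-lysine. Chips could share that mismatch, so I'll check before discarding a coating. I'll stain 10 µm cryosections, image at 63×, and look for a basolateral-to-apical quotient above one, using intensity per area.

I'll begin with laminin, stepping serum from 10% to 5% after three days, and verify localization there. Then I'll report VEGF amounts and staining together, and choose among polarized cultures on resistance and morphology.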